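When a measurement can't separate a structure from what lies next to it, the structure acquires members it never had. Take two kinds of dimple in the cell surface, caveolae and clathrin pits. They often sit so close that a protein edging one blurs into the other. You have to label both and examine the caveolae that stand alone.

Or take fungus-farming ants, some of which carry bacteria on their outer plates. Sequence an entire ant, and close relatives of those bacteria in its gut can make a bare surface seem colonised. You have to sequence plates and gut separately. Either way, the claim holds only once the adjoining compartment is excluded.

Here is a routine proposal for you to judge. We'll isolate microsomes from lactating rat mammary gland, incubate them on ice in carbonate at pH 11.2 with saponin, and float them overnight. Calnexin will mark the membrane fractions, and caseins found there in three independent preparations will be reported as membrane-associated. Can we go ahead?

Ask what excludes the adjoining compartment. Sharing a fraction with calnexin is our version of overlapping in an image, and the lumen, loaded with casein, is our ant's gut. Nothing here shows that it has been emptied, so all three preparations could agree in falsely labelling β-casein as bound.

In fact, carbonate leaves some luminal protein that floats, perhaps still aggregated or enclosed. Adding DTT and 1 M KCl doesn't cure this.

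So change the extraction first. Keep saponin, at 0.1%, but break up the micelles with 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20 in 25 mM HEPES-KOH pH 7.4. Allow 30 minutes at 4°C, then pellet, wash and float. And label the neighbour by blotting for soluble protein disulfide isomerase. It should leave along with β-casein, while membrane-associated αs1-casein stays with calnexin.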